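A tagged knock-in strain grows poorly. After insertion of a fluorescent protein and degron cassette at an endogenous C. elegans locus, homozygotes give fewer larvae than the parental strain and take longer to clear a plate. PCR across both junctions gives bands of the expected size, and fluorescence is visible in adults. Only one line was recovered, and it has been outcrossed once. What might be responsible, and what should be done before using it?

My best bet is that the tag partly impairs the protein or lowers its expression. Next is a background mutation, which one outcross could easily leave behind. If the strain carries TIR1, degradation without auxin is also a strong candidate. If the degron is ZF1, endogenous ZIF-1 removes the protein from early embryonic somatic cells without any driver, which can kill embryos that need it then. Finally, correct junction bands and fluorescence don't exclude a small mutation or extra copies of the repair template.

Start by sequencing the whole insertion, using primers outside both homology arms, and confirm that any selection cassette has been excised. Meanwhile, outcross three or four more times and recover homozygous tagged and untagged siblings. Compare total broods, hatching and time to L4 at 20°C, using 10 to 15 singled mothers per genotype, transferred daily.

If the defect disappears, it was background and you can freeze the clean strain. If it requires TIR1, switch to TIR1(F79G) with 5-Ph-IAA, which leaks much less. If a ZF1 strain hatches poorly, cross in the viable zif-1(gk117) allele and keep that background if hatching recovers. If the defect follows the insertion alone, put the tagged allele over a null. A similar or worse defect, with null heterozygotes otherwise healthy, points to reduced gene function rather than a linked mutation.

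In that case, move the tag to the other terminus, add a flexible linker or use the degron alone, and recover at least two independent lines. A mild residual defect may be workable with matched controls without auxin or the ZIF-1 driver, but I'd rebuild for any study of growth or fertility.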